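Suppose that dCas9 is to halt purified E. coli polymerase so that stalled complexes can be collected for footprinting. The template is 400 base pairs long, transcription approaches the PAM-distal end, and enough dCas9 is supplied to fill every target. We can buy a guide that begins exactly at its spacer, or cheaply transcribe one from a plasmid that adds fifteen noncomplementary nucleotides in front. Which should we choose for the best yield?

One might fear that the longer guide will load poorly and leave templates unguarded, but every target will be filled.

What matters is that one option leaves a loose end facing a machine that removes obstacles by unpairing them. It is natural to picture extra bulk as a buffer. Yet bulk that grips nothing adds no bonds to be broken, and probably offers a place for peeling to start.

In this preparation, polymerase rezips the DNA bubble and drives the guide out from its 5′ end. The plasmid's leader would let more polymerases escape downstream, reducing the yield. Adding more dCas9 beforehand would not help, since the loss comes after binding.

Buy the guide that begins at its spacer, because an unpaired 5′ extension weakens a PAM-distal block. Even then, expect about four polymerases in ten to pass. If that is too wasteful, add a six- or seven-nucleotide 5′ inverted repeat that pairs with the displaced DNA strand. This bridges the bubble and cuts passage to roughly one in ten. Confirm the gain in a run-off assay beside plain and noncomplementary-tail guides, and omit GreB, which promotes read-through.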